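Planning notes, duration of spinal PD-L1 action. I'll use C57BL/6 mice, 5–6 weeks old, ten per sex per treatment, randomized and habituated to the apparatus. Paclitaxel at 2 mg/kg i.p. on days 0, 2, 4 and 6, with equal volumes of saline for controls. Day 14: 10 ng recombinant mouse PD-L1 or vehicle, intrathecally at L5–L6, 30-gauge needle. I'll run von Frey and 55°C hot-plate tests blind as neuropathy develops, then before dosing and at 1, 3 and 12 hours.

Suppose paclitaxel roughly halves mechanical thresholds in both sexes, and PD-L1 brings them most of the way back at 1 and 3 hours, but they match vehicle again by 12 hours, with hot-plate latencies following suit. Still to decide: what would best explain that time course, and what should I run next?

The obvious reading is that PD-L1 briefly suppresses nociceptive signalling, probably through PD-1 on sensory and dorsal horn neurons. Relief fades as the protein is cleared, while the neuropathy persists.

Could general toxicity or organ damage, perhaps worse in one sex, be distorting withdrawal? The mice would have to be too ill to respond normally. A total of 8 mg/kg paclitaxel is a low, well-tolerated regimen that ends eight days before dosing, and sluggishness would raise thresholds, whereas these fell. The PD-L1 and vehicle groups also share that exposure. Ten nanograms of intrathecal protein is a negligible systemic dose, organ damage would hardly appear within an hour and resolve by 12, and both sexes show the same pattern.

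Transient, reversible analgesia holds, ending between 3 and 12 hours. Next I'll add von Frey readings at 5, 7 and 9 hours to define its duration, and compare intrathecal anti-PD-1 with isotype pretreatment, including antibody-only groups. If PD-1 mediates the relief, blockade should prevent it.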